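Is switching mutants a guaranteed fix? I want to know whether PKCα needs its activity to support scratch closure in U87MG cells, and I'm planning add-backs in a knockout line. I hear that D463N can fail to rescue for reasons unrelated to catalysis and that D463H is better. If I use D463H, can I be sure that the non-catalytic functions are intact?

Your revised design still rests on one mutant, whose failure wouldn't prove that closure needs catalysis. D463H is the best bet, with no guarantee, and it can even exaggerate wild type's effects. The two alleles are equally dead but behave differently, likely through unequal ATP binding. Results also vary from lab to lab, so test them in your line. Run both against wild type and empty vector at matched, near-endogenous protein levels, and lean on whichever is dephosphorylated, degraded and partitioned into detergent fractions like wild type after PMA.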